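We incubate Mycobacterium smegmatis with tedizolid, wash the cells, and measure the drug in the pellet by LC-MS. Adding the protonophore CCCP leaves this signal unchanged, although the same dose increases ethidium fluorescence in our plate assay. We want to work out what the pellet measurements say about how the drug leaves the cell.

Accumulation, A, reflects entry minus removal. CCCP raises it only by slowing that compound's export sufficiently under those conditions. Ethidium cannot guarantee this, so the null does not implicate ATP-driven exporters. How often CCCP misleads is unknown.

Instead, knock down each candidate pump, including proton-driven ones. Accumulation can then rise through reduced export or increased entry. Fixation stops transport but preserves gross leaks, so calculate R = A(depleted) / A(undepleted) separately in live and fixed cells. R above one only in live cells suggests efflux. Restoring active protein should then lower accumulation, whereas inactive protein should not.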